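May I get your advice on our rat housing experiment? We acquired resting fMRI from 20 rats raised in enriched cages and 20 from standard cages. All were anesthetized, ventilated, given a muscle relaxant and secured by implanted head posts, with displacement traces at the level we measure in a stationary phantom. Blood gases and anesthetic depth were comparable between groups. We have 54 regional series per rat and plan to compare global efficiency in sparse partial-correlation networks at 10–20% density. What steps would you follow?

A hasty verdict would blame any efficiency difference on head motion simply because your graphs are sparse, and would demand a correction that could distort the housing effect.

That worry belongs to subjects who move by different amounts. For them, graphical lasso metrics tend to follow motion at about 5–25% density and become insensitive only in denser graphs. Treating the global signal as one more series does not help, whereas regressing it from each region before fitting does. Your rats were immobilized, however, and their displacement matches that of a stationary object. There are no movement differences to correct, so the ordinary analysis is appropriate.

1. Inspect the images for dropout and poor atlas alignment, applying the same exclusion rules to both groups while blind to housing.

2. Remove drift and your usual white matter and cerebrospinal fluid signals, and use identical temporal filtering for every rat. Motion gives you no reason to add global signal regression.

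3. Standardize the 54 series and fit graphical lasso separately for each animal.

4. Tune each penalty to reach the same densities. There are 1,431 possible edges, so 10%, 15% and 20% correspond to about 143, 215 and 286 edges. Count each region pair with a nonzero precision entry as connected.

5. Calculate global efficiency as the average of 1/d over all pairs of distinct regions, where d is the shortest path length. Disconnected pairs contribute zero.

6. Average efficiency over the three densities to give one primary outcome per rat, and fit efficiency ~ housing. Include a random effect for cage if animals were housed together.

7. Report the housing difference and its confidence interval, with the separate densities as supporting results. Include the displacement and physiological summaries.

You can interpret the estimate as a comparison of functional network organization between housing conditions under your anesthetic protocol.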